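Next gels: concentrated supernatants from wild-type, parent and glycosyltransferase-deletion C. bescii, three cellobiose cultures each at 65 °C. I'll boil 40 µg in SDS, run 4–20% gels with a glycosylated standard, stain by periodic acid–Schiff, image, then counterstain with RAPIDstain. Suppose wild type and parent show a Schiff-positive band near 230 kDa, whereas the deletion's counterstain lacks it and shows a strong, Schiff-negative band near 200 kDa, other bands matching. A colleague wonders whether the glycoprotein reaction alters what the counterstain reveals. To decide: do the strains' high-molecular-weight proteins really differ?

The proteins first pass from the cultures into the supernatant and then through concentration. Cellobiose is soluble, so there is no insoluble cellulose to carry off cellulose-binding enzymes, and proteins of 200 to 230 kDa are retained by ordinary concentrator membranes. Equal loads and matching other bands argue against a general difference in recovery or lysis. Boiling in SDS then unfolds the proteins, and electrophoresis sets their positions before either stain is applied.

The colleague's concern enters at the next step. The gel is fixed, periodate oxidises sugar diols to aldehydes, and Schiff reagent attaches a magenta dye to them. The polypeptides stay where they were fixed, and the Coomassie-type counterstain binds mainly through basic and hydrophobic residues, which largely survive. Residual magenta or altered dye uptake could change the shade or intensity of a glycosylated band. To produce this pattern, however, the treatment would have to erase a 230 kDa protein only in the deletion lanes and hide a strong 200 kDa protein only in the other lanes, while sparing everything else on the same gel. The Schiff reaction acts least on unglycosylated protein, and the strong 200 kDa band shows that such protein counterstains well. Staining also cannot move a band by an apparent 30 kDa.

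A separate question is what the lower band represents. Loss of glycans would both increase mobility and remove Schiff reactivity, although an unprotected protein could also be trimmed by proteases. That affects the explanation of the shift, and means that 30 kDa should not be read as an exact glycan mass, but either route is a real difference between strains.

The high-molecular-weight proteins therefore do differ. The likeliest reading is that the same large protein, plausibly CelA, is glycosylated in wild type and parent and runs faster without detectable glycan in the deletion. An immunoblot or peptide mass spectrometry would establish its identity, and the staining sequence can stay as planned.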